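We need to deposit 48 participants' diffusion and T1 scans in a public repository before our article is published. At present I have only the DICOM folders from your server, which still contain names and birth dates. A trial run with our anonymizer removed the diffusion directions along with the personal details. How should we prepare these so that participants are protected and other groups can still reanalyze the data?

Convert to NIfTI first and share in BIDS format. Your anonymizer probably stripped the private DICOM tags holding the directions.

- Run dcm2niix on the originals with -b y -ba y to get images, bval and bvec files, and anonymized JSON sidecars.
- Assign random subject IDs, keeping the key and DICOMs private. Check filenames, headers and sidecars for leftover names and dates.
- Deface the T1s with pydeface, inspect all 48, and check whether the diffusion images show faces.
- Include reverse phase-encoded scans, readout times and pulse timings.

Try one participant first, confirming the directions with a tensor fit and MRtrix's dwigradcheck, then process the rest and run the BIDS validator. Before uploading, confirm that your consent and ethics approval cover public sharing. If not, ask your ethics board about controlled access.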